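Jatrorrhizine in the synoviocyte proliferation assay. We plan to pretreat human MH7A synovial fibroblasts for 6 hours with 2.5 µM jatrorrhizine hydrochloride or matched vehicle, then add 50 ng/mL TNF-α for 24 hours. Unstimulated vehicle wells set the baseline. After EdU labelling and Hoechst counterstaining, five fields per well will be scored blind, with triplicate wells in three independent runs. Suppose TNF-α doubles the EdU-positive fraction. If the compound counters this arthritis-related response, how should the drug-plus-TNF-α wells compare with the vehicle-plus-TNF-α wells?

A fall in EdU labelling could reflect poisoning as well as restraint of the TNF-α response, so the dose matters. At 2.5 µM, jatrorrhizine is present at roughly 0.9 µg/mL, a modest exposure for an alkaloid class whose overt toxicity generally requires tens of micromolar. The readout is also a fraction of attached nuclei, so detached dead cells leave the count altogether. To halve that fraction by dilution, dying unlabelled cells would have to make up about half the remaining nuclei. That is unlikely at this dose, and Hoechst would show condensed nuclei or sparse fields.

Timing and saturation also deserve a rough check. TNF-α at 50 ng/mL is about 1 nM trimer, a strong stimulus, but an inhibitor acting downstream need not compete with it for receptors. Six hours allows reasonable time for uptake, and 24 hours is roughly one cell cycle, enough to alter S-phase entry. Confluence or saturated EdU labelling could compress differences, but the stipulated doubling shows that the assay has a usable window.

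If the compound counters the response, the drug-plus-TNF-α wells should have a lower EdU-positive fraction than the vehicle-plus-TNF-α wells, moving towards the unstimulated baseline. For illustration, if TNF-α raises labelling from 20% to 40%, then 30% would represent half inhibition of the induced response and 20% complete reversal. Partial suppression with normal-looking nuclei is the most reasonable expectation.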